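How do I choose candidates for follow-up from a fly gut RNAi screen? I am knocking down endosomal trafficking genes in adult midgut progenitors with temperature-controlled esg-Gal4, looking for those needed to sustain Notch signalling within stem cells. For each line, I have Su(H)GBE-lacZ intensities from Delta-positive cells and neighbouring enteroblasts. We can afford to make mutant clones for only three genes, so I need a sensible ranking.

The usual ranking uses each line's drop from control, but your control stem cells already sit at background. Su(H)GBE-lacZ does not detect their weak Notch activity, so even complete loss would look like no effect.

Rescreen with E(spl)mβ-lacZ, which reports both that weak activity and the much stronger enteroblast response. Include reporter-free flies and Notch RNAi in each batch. Give all adults the same shift from 18°C to 29°C, lasting up to a week, and match reporter copy number among carriers.

Image for the dim population and identify stem cells by small size and Delta staining. For each, calculate its mean intensity in an eroded 3D mask minus the median of reporter-free stem cells. Proceed only if Notch RNAi brings the signal near zero. Then rank lines by how consistently their per-gut medians fall towards that baseline.

Compare stem cells lacking bright neighbours too, since losing enteroblasts reduces spillover and could mimic a hit. The readout has no established linearity, so repeat closely ranked candidates before choosing three.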